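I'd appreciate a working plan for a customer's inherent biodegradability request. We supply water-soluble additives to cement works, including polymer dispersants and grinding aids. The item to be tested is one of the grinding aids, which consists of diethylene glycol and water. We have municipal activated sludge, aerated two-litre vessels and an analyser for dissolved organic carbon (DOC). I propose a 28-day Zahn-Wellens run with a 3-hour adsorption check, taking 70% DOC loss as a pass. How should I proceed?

Your plan suits this product. DOC loss misleads when carbon leaves solution without being mineralized, as it can with a soluble sulfonated polyester in activated sludge even after a clean adsorption check. Your only organic ingredient, however, is diethylene glycol. It passes by both DOC and oxygen uptake, so DOC gives the right verdict, and it is a standard reference substance for this test.

Run the ordinary OECD 302B procedure.

1. Collect fresh activated sludge, wash it and determine its dry solids content.
2. Measure the product's DOC and dilute it into mineral medium to give 100 mg/L DOC in two litres. Add sludge at 300 mg/L dry solids, which gives 3 mg solids per mg DOC.
3. Prepare a blank with sludge and medium, and the usual procedural control with a reference such as sodium benzoate.
4. Stir and aerate at 20–25 °C in darkness or diffuse light for up to 28 days. Keep the pH between 6.5 and 8.0 and replace evaporated water before sampling.
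5. Sample at 3 hours, at least four times during the following weeks, and on days 27 and 28. Filter each sample promptly and measure DOC.
6. Compare the 3-hour value with the dose to check for initial adsorption. Expect very little with this small, water-miscible molecule.
7. Calculate percent degradation as 100 × [1 − (test DOC − blank DOC at the sampling time) / (test DOC − blank DOC at 3 hours)], and plot it against time.
8. Accept the run when the reference reaches at least 70% removal within 14 days.

Expect the grinding aid to pass comfortably. Once its DOC loss reaches 70% in a valid run, report it to your customer as inherently biodegradable under OECD 302B.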